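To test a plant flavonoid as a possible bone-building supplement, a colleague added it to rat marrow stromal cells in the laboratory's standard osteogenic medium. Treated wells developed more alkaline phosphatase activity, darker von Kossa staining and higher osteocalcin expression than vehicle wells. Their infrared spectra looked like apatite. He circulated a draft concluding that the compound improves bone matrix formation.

The conclusion is premature if his medium contains the usual 10 mM β-glycerophosphate. Wells with more alkaline phosphatase liberate phosphate faster, so the two groups probably received different doses. That alone could raise osteocalcin and darken the stain, while excess phosphate can make the mineral worse.

He should repeat the experiment with sodium phosphate in place of the precursor. A sterile 0.3 M stock, made from roughly four parts dibasic to one part monobasic at pH 7.4, supplies 3 mM when diluted a hundredfold. Both groups also need induced RNA controls with no phosphate supplement. This dose was developed for human marrow cells and has had mixed results elsewhere, so he should retitrate for rat cells and verify phosphate levels in used medium.

His spectra cannot exclude nonspecific precipitation. He should rinse with Tris-buffered saline, extract the layers in 1 M hydrochloric acid at 37 °C for 48 hours, and measure calcium and phosphate colorimetrically. Extra deposit supports his claim only if its molar calcium-to-phosphate ratio stays near 1.63.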